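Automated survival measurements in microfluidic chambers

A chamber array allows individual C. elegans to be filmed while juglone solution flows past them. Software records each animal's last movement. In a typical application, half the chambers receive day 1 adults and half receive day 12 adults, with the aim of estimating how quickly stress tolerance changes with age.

Divide the chambers among days 1, 3, 5, 8 and 12, and estimate decline from the observed maximum. Precise timing cannot reveal an unsampled peak: on juglone plates, resistance can top out around day 3, with day 12 exceeding day 1. Evidence across laboratories is inconsistent, so pilot the device, then repeat with heat and another oxidant. Unequal juglone uptake is possible but untested. Protection itself may increase, as liquid survival can lengthen through roughly day 6 at 42°C and day 10 in severe peroxide, the latter even in feeding-impaired animals.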